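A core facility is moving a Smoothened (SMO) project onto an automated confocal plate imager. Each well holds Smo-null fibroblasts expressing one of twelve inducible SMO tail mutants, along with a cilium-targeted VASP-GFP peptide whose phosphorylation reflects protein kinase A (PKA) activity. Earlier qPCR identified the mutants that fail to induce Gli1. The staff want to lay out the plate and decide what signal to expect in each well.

Each well's signal arises from phosphorylation and dephosphorylation of a peptide inside cilia. Gli1 mRNA appears only after further steps, ending in the nucleus. Failure anywhere along that route silences Gli1, so the qPCR cannot tell you which wells will be bright. W622A/R632A/R633A fails to induce Gli1, yet should look dim, like wild type.

A control for weakened suppression must therefore be chosen by its effect on the peptide. Use A635S, designed to turn SMO's pseudosubstrate into a substrate, alongside null and wild-type wells.

Give 100 nM SAG for 24 hours, then forskolin for 15 minutes, titrating from 100 nM to an intermediate response that H89 blocks. Since each channel includes background, segment cilia on GFP in sum projections and subtract the mean of a surrounding ring about ten pixels wide. Since peptide abundance varies, divide corrected phospho-VASP by corrected GFP. Compare biological replicate means at matched ciliary SMO levels, and report Gli1 from a sister plate separately.

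Evidence is limited and laboratories disagree, so verify these controls on a pilot plate.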